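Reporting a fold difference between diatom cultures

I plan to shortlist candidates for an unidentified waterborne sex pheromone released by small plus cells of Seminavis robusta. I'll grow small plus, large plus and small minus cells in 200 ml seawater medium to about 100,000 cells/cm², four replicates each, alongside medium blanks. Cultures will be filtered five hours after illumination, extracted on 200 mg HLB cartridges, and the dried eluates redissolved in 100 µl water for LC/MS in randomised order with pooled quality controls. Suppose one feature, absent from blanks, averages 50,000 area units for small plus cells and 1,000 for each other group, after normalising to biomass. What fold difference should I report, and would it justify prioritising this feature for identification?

The obvious reading is a 50-fold higher biomass-normalised signal in small plus cultures than in either comparison group (50,000/1,000). That is the pattern expected of a pheromone restricted to one mating type below the sexual size threshold.

The main thing that could undo it is unequal extraction recovery or ion suppression, since residual sea salt and co-eluting metabolites affect peak areas. However, all groups share the same medium, cartridge treatment and final volume, so those effects should largely cancel. Explaining the result would require a roughly 50-fold bias favouring small plus cultures over both other groups, which is implausible here. Randomised injections and pooled quality controls guard against drift, and absence from the blanks points to a product of the cultures.

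The straightforward reading holds. Report an approximately 50-fold difference in normalised peak area, with the spread across the four replicates, and prioritise the feature for accurate-mass and MS/MS identification. It is a strong candidate to take into a bioassay on minus cells.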